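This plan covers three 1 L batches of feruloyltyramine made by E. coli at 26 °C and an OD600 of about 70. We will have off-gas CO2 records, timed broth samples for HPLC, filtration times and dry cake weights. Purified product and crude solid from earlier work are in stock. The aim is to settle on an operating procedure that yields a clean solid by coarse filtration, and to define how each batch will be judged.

All batches will run without seed crystals and be filtered on the day of harvest. Adding our stock solids at feed start would suppress supersaturation, but it is liable to clog the filter without raising the titer or preventing the initial fall in respiration. Filtration time and recovery will therefore be the primary outcomes.

1. After enzyme expression in defined salts medium at pH 7, we will feed ferulic acid at 5 mM/h with 10% excess tyramine. Doubling this rate risks early metabolic collapse.
2. We will allow dissolved product to rise to roughly 1.4–2 mM and fall to about 0.2 mM without intervening.
3. We will calculate the carbon transfer rate from off-gas CO2. A drop of about half that reverses within five hours will count as normal. A lasting drop with accumulating substrate will call for a slower feed if early, and for harvest if late.
4. We will assay supernatant and whole broth, dissolving the latter's solids in pH 11 buffer. After correction for dilution, precipitated product equals total product minus dissolved product.
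5. We will time the vacuum filtration of fresh broth through 16–40 µm sintered glass, keeping volume, filter area and vacuum constant. Any broth held beyond two days at 4 °C will be reported separately, because such storage impairs filtration.
6. We will wash each cake once or twice with 30–50 mL of 2% HCl and dry it. Filtrate loss is product in the filtrate divided by total product, with a target below 0.5%. Mass purity is assayed product mass divided by dry cake mass, with a target above 95%. HPLC peak-area purity will also be reported, although it misses salts and cell debris.

The evidence against seeding is slight and qualitative, and it does not cover smaller doses, sieved seeds or later addition. We will explore those only if unseeded batches fail, comparing filtration time and recovery with an unseeded control.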